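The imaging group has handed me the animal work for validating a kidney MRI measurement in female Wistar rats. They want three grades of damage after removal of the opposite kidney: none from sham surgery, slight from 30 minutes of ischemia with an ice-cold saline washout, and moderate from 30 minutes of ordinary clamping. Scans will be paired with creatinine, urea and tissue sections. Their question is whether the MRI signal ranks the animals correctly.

My worry is that the two injury labels may be backwards. In male rats, ordinary clamping for this long causes mild damage that is improving by day 3, whereas washing the kidney out with cold saline can cause heavier damage that persists to day 5. A perfectly good scan could then appear to fail.

Adjusting the saline temperature is unlikely to rescue the design, since 4 and 15 °C are similarly harmful. Cooling pays off with a suitable fluid: a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) injures less and performs best at 4 °C. Even so, I cannot presume that it outperforms leaving the blood in.

Support for all this comes from small groups of males, and laboratories do not all agree. I need to establish the order in our females.

1. I will drop the severity labels and name groups by procedure: sham, clamp only, vessel incision and repair without washout, and each of saline and HTK at 4 and 15 °C. Ischemia will last 30 minutes in all but the shams.
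2. A pilot will give me the day 1 creatinine gap between saline and clamping, d, and its within-group standard deviation, s. I will use roughly 16(s/d)² + 1 rats per group for 80% power at α = 0.05, testing two-sided and allowing extra for losses.
3. I will sample creatinine and urea before surgery and on days 1, 3 and 5. Separate cohorts will supply tissue straight after each postoperative scan. Days 3 and 5 should separate the groups best histologically.
4. I will confirm normal shams and recovering clamp-only rats. Comparing saline with HTK under identical surgery will expose any fluid effect, and the repair group will show what the incision adds.
5. I will correlate MRI signal with each animal's blindly scored necrosis and measured function. Those measurements will define the grades against which the scan is judged.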